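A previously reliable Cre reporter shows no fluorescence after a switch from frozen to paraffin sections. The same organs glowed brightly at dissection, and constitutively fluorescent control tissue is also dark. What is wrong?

Paraffin processing has almost certainly destroyed the native fluorescence. Alcohol dehydration, clearing and hot wax denature fluorescent proteins, and your dark constitutive control points to this rather than a Cre failure. The protein is usually still detectable with antibodies, so your blocks should be usable.

1. For existing blocks, dewax and perform heat retrieval in pH 6 citrate for about 20 minutes, trying pH 9 Tris-EDTA if staining is weak. Use a paraffin-validated anti-GFP for GFP or YFP, or anti-RFP for tdTomato, overnight at 4°C. Optimize on the constitutive control alongside reporter-negative tissue.

2. If the signal is faint or autofluorescence is high, use a far-red secondary, tyramide amplification or HRP with DAB. If antibodies fail, RNAscope for the reporter transcript is a fallback, provided it distinguishes the recombined allele.

3. For native fluorescence in future samples, return to frozen sections. Fix in 4% paraformaldehyde at 4°C for 4 hours to overnight depending on size, sink in 30% sucrose, embed in OCT and use an aqueous mountant.

Before staining, put an old positive frozen slide on the microscope with the same settings to exclude a filter or light source problem. If you need paraffin for morphology, split each organ at dissection and freeze half.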